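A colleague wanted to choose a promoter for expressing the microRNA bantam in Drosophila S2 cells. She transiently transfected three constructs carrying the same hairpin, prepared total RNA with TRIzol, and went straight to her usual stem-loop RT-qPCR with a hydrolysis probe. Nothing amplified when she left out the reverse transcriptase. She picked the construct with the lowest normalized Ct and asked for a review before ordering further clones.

Her choice is premature, because leftover plasmid could account for the ranking. Even probe-based assays can read hairpin-encoding DNA, and they do so chiefly after reverse transcription, which her control omitted.

She should split each preparation, treat half with RNase-free DNase I for an hour at 37°C, and mock-treat the remainder. Both then need EDTA, heat inactivation and reverse transcription at equal input. With ΔCt meaning bantam minus reference, 2^(ΔCt treated − ΔCt mock) estimates the exaggeration. That will show whether this particular assay is affected. The treated values should decide the promoter.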